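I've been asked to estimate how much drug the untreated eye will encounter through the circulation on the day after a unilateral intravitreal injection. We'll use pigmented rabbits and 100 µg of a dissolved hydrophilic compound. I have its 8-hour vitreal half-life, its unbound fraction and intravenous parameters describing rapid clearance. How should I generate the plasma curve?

My inputs cover leaving the eye and leaving the blood, with nothing about getting from one to the other. A wait in an unmeasured interval pushes delivery later. If I assume no wait, I could understate next-day plasma, perhaps two- to threefold, and call the other eye a cleaner control than it is.

A small molecule's plasma peak can come at 10–24 hours instead of 2, probably through an intermediate step almost as slow as vitreal loss. Not every lab sees this, so I need our own check.

I'll simulate with and without a transit compartment, varying its rate threefold either side of the vitreal rate. I'll request dense bleeds from the first hour through 24 hours, plus a tail to 48. Then I'll lock the vitreal and systemic rates, fit transit to those bleeds, and use whichever model reproduces the rise, peak and tail.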